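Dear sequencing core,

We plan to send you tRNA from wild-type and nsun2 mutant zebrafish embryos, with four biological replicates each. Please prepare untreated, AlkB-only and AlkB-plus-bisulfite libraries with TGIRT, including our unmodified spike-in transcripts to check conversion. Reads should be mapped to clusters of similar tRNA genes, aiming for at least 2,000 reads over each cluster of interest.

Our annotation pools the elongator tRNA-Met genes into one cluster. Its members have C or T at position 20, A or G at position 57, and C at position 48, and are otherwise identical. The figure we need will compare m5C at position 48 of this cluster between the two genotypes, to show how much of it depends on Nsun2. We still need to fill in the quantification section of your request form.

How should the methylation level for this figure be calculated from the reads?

Every member of your cluster has C at position 48, which is the fact I most need. Bisulfite turns unmethylated C into U, read as T, while m5C stays C. If some genes encoded T there, their transcripts would look unmethylated and a change in expression could imitate a change in methylation. Your C/T difference is at position 20, so it cannot enter the count at 48.

Conversion will largely erase that difference at 20, while the A/G difference at 57 will survive. Neither should matter with conversion-aware mapping to a pooled cluster, because I do not need to assign reads to individual genes. The result will be an average weighted by the transcripts recovered, which suits the figure you describe.

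I next consider which molecules might drop out. TGIRT copies from the 3′ end, so it meets the usual m1A at 58 before reaching 48, but AlkB should remove most of that obstacle. Stops at modifications farther toward the 5′ end occur after 48 has been copied, so those reads remain informative if they map to the cluster. Bisulfite also breaks some RNA, but I see no strong reason for that to favor one methylation state. Unmethylated tRNA may be degraded faster in the embryo, so the figure will describe the surviving pool.

A retained C could also reflect failed conversion in folded RNA. Your spike-ins check the chemistry, though they may not fold exactly like native tRNA, and a mutant value near their background would argue strongly against such protection. A higher value would be less clear, since maternally supplied Nsun2 or methylated tRNA may persist in young embryos. At 2,000 reads covering the site, sampling error is about one percentage point at most, so I expect biological variation to dominate.

I am confident that the standard calculation is right here. On the form, request C divided by C plus T at position 48, using all cluster reads that cover that position in the AlkB-plus-bisulfite libraries. We would calculate it separately for each replicate, plot the four values per genotype with spike-in nonconversion reported alongside, and take the wild-type mean minus the mutant mean as the methylation lost in the mutant.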